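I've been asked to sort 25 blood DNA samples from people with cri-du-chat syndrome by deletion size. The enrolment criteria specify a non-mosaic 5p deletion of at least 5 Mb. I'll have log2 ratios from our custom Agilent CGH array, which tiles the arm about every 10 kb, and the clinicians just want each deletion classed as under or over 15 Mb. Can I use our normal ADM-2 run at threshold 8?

What could 8 cost me? It loses many real variants that sit on only two to five probes, because the score depends on the square root of probe count as well as on amplitude and noise. If I were hunting for missing exons, I would drop to 6.

But the smallest deletion eligible here is 5 Mb, which means about 500 probes. With one copy missing from every cell, those probes should sit near a log2 ratio of −1. Such an interval will be nowhere near the cutoff, and nobody is asking me about small changes elsewhere.

I still want to exclude long, shallow artifacts, since they can pass at 8 too. I'll keep losses whose mean is below −0.3 and which have at least a third of their probes below −0.8. I'll also look at each chromosome 5 plot as I record the boundaries, because that screen can reject a real deletion.

The normal run suits this job. I'll use threshold 8 and assign the size classes.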